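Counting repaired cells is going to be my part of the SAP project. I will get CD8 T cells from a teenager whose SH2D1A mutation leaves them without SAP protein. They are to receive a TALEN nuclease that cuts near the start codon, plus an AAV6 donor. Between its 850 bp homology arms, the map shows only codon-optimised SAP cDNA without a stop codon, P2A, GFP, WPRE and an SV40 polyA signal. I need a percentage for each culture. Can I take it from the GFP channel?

I should work out what makes these cells green before I give the number a name. There is a donor layout for which the count is badly wrong. In SAP-deficient patient T cells, a promoterless SH2D1A cDNA followed by GFP under its own EFS promoter turns about half the cells green without restoring SAP. That reporter has a separate transcript, so it can shine while the cDNA yields no protein.

Reading along my map, I find no promoter anywhere between the arms. The cDNA runs straight into P2A, a short peptide that lets one transcript yield two separate proteins. The gene's native promoter therefore drives SAP and GFP together.

This is also the very layout that works at SH2D1A in patient T cells. With this nuclease and delivery route, it restores normal SAP levels in nearly half the cells, and the green fraction matches the SAP-positive fraction.

So the ordinary count is right. I will gate on live single cells, set the GFP threshold with unedited cells, and report the green percentage as corrected.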